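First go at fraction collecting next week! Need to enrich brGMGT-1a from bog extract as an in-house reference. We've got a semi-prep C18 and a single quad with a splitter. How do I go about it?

I'd collect narrow time slices in two passes, using the quad to locate the peak.

- Clean the extract over alumina, eluting apolars with 9:1 hexane/DCM and tetraethers with 1:1 DCM/methanol. Dry, redissolve in methanol/isopropanol and filter through 0.45 µm PTFE.
- Scale your analytical method by column diameter squared. For a 10 mm column, try 3 mL/min, running methanol towards about 60% isopropanol as pressure allows.
- Split roughly 1% to the MS, with make-up flow suited to your source. Monitor m/z 1020.0, plus 1022.0 for brGDGT-1a.
- Look for brGMGT-1a just after brGDGT-1a, possibly as a double peak in its tail, even though bridged isoprenoids elute before their unbridged forms. Your column and bog isomers may differ, so check the whole 1020.0 trace.
- Measure the delay between detector and collector by collecting across the abundant brGDGT-1a peak in a trial run.
- Start with 20 to 50 µL injections, increasing until resolution suffers. Collect 15 to 20 second slices into glass, covering brGDGT-1a, its tail and every candidate peak, and wash strongly between runs.
- Check a little of each slice analytically, pool the best and repeat with a shallower gradient. If brGDGT-1a overlaps heavily, as is likely, use normal phase for the second pass instead, where brGMGTs elute much later.

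The main trap is brGDGT-1b, which has the same mass, so confirm your peaks by borrowed MS/MS time or against a characterised extract. Keep every fraction and the waste until then. You'll probably recover too little to weigh, so treat it as a retention and QC reference and freeze it in aliquots.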